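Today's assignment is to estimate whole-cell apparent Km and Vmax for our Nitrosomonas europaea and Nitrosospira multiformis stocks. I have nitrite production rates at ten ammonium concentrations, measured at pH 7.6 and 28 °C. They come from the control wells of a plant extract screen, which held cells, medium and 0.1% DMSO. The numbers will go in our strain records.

Those wells may already be inhibited. That much DMSO can leave growth untouched yet cut both parameters by roughly 10% to a third, with N. multiformis seemingly hit harder. Since this does not appear in every lab, I should check our stocks.

I will split four independent washed cultures of each species, measure full curves with and without DMSO, and compare paired Km and Vmax separately, because Vmax/Km can conceal a shared drop. The records will get the solvent-free means. Meanwhile, I will label the screen estimates solvent-specific and probably low.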